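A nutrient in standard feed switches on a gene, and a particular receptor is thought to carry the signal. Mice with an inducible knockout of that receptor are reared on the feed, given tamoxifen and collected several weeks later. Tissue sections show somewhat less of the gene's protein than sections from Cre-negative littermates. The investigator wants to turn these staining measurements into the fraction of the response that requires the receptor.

The mice were eating the ligand before they lost the receptor, so the target was already induced.

Write the control signal as B + I, where B is baseline and I is induction. If a fraction d of induction needs the receptor, knockouts show B + (1 − d)I + L, where L is expression left over from before deletion. Even after baseline subtraction, apparent dependence equals d − L/I. Leftover expression therefore reads as receptor independence, and because it can last for weeks, waiting is unreliable.

Make L small by changing the order. Rear both genotypes without the ligand, delete the receptor, verify deletion, and only then restore the ligand. Refeeding also brings back I, without which there is no control response to compare against. Keep some mice of each genotype depleted to measure B. Then:

d = 1 − (refed knockout − depleted knockout) / (refed control − depleted control).

This describes induction, and maintenance may differ. Evidence for the design is limited, so confirm that depletion lowers your target and that refed controls match continuously supplemented mice.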